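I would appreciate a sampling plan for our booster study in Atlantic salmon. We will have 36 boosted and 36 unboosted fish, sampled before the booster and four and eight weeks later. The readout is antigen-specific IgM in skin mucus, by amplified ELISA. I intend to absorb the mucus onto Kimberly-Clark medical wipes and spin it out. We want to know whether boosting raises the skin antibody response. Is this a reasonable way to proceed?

Your only target is specific IgM, and medical wipes cause no detectable loss of that signal in salmon skin mucus. Your plan is sound as it stands.

The choice of absorbent becomes a problem when it lowers the reading for something you need to measure. These wipes lower complement C5, gauze lowers specific IgM, and cotton lowers both. Someone measuring both proteins would need to compare materials against a no-absorbent control for each, and might need two collections. You have one protein and a material that suits it, so a second absorbent would add nothing.

Here is how I would run it.

1. Cut the wipes into uniform 2.5 × 7 cm pieces and label a tube for each fish and visit.
2. Choose one body site, such as a defined patch of the trunk, and use it throughout. This deserves the most care, because specific IgM reads higher at the tail than the trunk, and a drifting site could imitate or hide a booster response.
3. Anaesthetise the fish under your approved procedure, let excess water drain, and apply the wipe for the same length of time on every animal. Alternate between groups so that sampling order does not follow treatment.
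4. Transfer each wipe to a 0.45 µm centrifugal filter tube and keep it cold. Spin at 13,000 × g for 10 minutes at 4°C.
5. Aliquot and freeze the filtrates, giving all samples the same storage and thawing treatment.
6. Run the ELISA with blanks and a reference dilution curve on every plate. Keep each fish's three samples together, and put both groups on each plate.
7. Compare the change from baseline between boosted and unboosted fish, allowing for repeated measurements and any shared tanks.

Go ahead with the medical wipes as your only collection material.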